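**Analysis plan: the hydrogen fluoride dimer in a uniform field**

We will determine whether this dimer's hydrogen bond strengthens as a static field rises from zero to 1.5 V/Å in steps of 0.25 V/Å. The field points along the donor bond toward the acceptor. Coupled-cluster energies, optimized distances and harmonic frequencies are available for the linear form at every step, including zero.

Reading strength from the intermolecular distance would miss strengthening, because that distance can plateau as binding grows. We will therefore report D(F) = 2E_monomer(F) − E_dimer(F), which includes deformation and reorientation costs. The monomer will be optimized, dipole aligned, in the same field, so its own stabilization is not credited to the bond.

The donor stretching shift, ν(F) − ν(0), checked against the monomer's, will provide qualitative support above roughly 0.5 V/Å. Near that field, a red shift need not mean stronger binding, so D will determine the onset and settle disagreements.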